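A neurophysiologist would naturally assume that a neuron with a low locking score is ignoring a rhythmic stimulus. But during alternating current stimulation of the cerebellum, cells in the thalamus often fire at two opposite points in each cycle. The score averages those directions, so two sharp peaks cancel. Any summary can conceal a strong response if its components behave differently.

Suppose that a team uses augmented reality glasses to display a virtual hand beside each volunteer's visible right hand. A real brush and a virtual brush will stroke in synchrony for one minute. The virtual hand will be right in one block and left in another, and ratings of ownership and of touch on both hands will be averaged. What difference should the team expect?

Here too, two responses enter one number, which will understate the change unless they move together. The ratings stand in for the two firing peaks, although the danger is that one stays still and dilutes the other. With rubber hands and the real hand visible, limited evidence indicates that a wrong-sided hand reduces ownership while touch is still felt on both about as strongly. If virtual hands behave alike, the team will see a small difference and may decide that the brain accepts either hand.

That is only a suspicion for this display, and it can be checked. Neurophysiologists can mathematically align their opposing peaks, but here the remedy is to keep the ratings apart. Test left against right on ownership alone, with a paired t-test. Then subtract each person's touch difference from their ownership difference and test the result against zero. If the suspicion holds, ownership should show the larger drop.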